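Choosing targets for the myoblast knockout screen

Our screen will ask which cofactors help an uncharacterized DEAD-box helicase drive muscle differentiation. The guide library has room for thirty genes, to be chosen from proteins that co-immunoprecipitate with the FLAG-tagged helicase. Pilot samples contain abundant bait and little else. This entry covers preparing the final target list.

The screen cannot test cofactors lost during ATP turnover, so settle capture conditions before ordering guides.

1. Use full-length wild type. The motif II E→Q mutation traps Vasa complexes but can weaken another helicase's partner binding, even while clamping RNA.
2. Lyse with 1 mM EDTA, adding no magnesium or ATP. Hydrolysis needs magnesium, so chelation may stall existing complexes. Skip chelation for metal-dependent assemblies such as ribosomes.
3. Prepare two more lysates without EDTA, one with 5 mM magnesium acetate and one with magnesium plus ATP or AMP-PNP. Some partners require nucleotide, while others are displaced by it.
4. Bind for one hour at 4°C and wash three times in the matching buffer to maintain each condition.
5. Compare silver-stained bands against untagged controls, allowing for bait recovery. Evidence for chelation is limited, so this check matters.
6. Submit samples with and without nucleotide for mass spectrometry, and draw targets from both.
7. Confirm candidates by reciprocal endogenous immunoprecipitation and purified-helicase pull-downs, because extra hits may be nonspecific.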